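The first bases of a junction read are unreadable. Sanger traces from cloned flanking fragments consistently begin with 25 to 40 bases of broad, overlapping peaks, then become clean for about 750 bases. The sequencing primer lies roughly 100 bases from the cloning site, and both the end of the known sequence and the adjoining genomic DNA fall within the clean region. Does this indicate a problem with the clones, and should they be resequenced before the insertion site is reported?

No, this is normal, and the clones do not need resequencing. The first 25 to 40 bases of a Sanger read are usually unreadable because the shortest extension products resolve poorly in the capillary. With your primer about 100 bases from the cloning site, that stretch is only vector. A mixed clone would typically give the opposite pattern, with clean vector followed by overlapping peaks where the inserts differ.

Trim the poor bases and vector, check that the peaks across the junction are single, and align the flank to the reference. Provided it maps uniquely, report the coordinate, orientation and assembly version.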